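Can an assay create the very thing it reports? Plant biologists detect splicing of bZIP60 messenger RNA by looking for a shortened PCR product. A little product of that size arises even from wholly unspliced template, probably because a double hairpin upsets copying. An event in the tube is thus credited to the plant, as can happen whenever a method acts on an unusual structure.

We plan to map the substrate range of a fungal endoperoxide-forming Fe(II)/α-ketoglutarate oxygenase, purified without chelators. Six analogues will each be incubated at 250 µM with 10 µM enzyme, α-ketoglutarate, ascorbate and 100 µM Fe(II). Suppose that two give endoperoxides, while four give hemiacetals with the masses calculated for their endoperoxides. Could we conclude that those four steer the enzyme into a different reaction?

Once more, an unusual structure passes through conditions assumed to leave it alone. The peroxide is the counterpart of the hairpin, and the iron-rich mixture that of the PCR. Unbound Fe(II) probably opens such peroxides and lets them rearrange. All six analogues might therefore yield endoperoxides that differ only in how well they survive. We would underestimate the enzyme's range and credit it with chemistry that happened in solution. This remains a suspicion for new analogues, and unlike the faint PCR background, the conversion could consume most of the product, so it must be prevented instead of subtracted.

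Screen all six without added iron, using the enzyme's copurified metal, and keep the 100 µM condition solely as a paired comparison. Quench without acid and examine retention times at each product mass. A hemiacetal that supplants an equal-mass peak only when iron is added is a suspected artifact. Identify the supplanted product before claiming that any analogue changes the reaction.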